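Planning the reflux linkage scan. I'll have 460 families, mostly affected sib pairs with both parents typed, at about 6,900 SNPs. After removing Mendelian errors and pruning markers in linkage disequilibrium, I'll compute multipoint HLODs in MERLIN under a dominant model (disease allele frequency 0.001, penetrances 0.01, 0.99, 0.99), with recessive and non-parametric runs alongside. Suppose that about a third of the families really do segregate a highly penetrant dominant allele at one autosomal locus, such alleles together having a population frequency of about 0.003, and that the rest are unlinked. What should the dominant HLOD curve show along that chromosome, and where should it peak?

My first question is whether the unlinked two thirds could drown the signal. The HLOD allows for that mixture, so it comes down to numbers. About 150 linked sib pairs would nearly always share the carrier parent's allele, raising overall sharing from 50% to about 58%. Across 920 parental comparisons, that is roughly five standard errors, or a LOD of 5 to 6 with full information. This SNP density, with parents typed, should recover most of it.

I also wonder about specifying an allele frequency of 0.001 when the truth is 0.003. That would matter if it substantially changed how often both parents were carriers, but at either value a linked family almost always has just one copy segregating. It could nudge the score and the estimated linked fraction, but hardly the position.

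I therefore expect a clear, broad peak at or near the true locus, with an HLOD of roughly 4 to 7 and alpha around a third. The maximum will probably fall within about 5 to 10 cM of the gene, declining towards zero over several tens of centimorgans on either side. The non-parametric curve should peak in the same region, with the recessive one generally weaker.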